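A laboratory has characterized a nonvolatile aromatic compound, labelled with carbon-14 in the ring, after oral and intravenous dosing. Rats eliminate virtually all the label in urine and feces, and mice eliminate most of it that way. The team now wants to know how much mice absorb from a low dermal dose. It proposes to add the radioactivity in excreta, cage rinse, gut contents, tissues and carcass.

**Question 1. What could the proposed total leave out, and why are the rats no reassurance?**

It omits absorbed label exhaled as CO₂. Species differ in metabolism, so mice may exhale label that rats do not, even from a nonvolatile, ring-labelled compound. Absorption would then be underestimated.

**Question 2. Could exhalation by orally dosed mice serve as a worst case?**

No. A loss of a few percent of an oral dose is compatible with losing about a quarter of the absorbed label after light dermal dosing. Evidence for this is limited, and the roles of route, dose and duration are unresolved. Only a full-length pilot under the intended conditions can show that the loss is negligible.

**Question 3. How should the team obtain the missing term?**

It should keep mice individually in sealed, flow-through glass metabolism chambers with dose sites protected. Outflow passes through two isopropanol and then two 1 N sodium hydroxide traps on ice, changed at 4, 8, 12 and 24 hours and daily thereafter. Each trap is counted, and the CO₂ and exhaled volatiles join the proposed total.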